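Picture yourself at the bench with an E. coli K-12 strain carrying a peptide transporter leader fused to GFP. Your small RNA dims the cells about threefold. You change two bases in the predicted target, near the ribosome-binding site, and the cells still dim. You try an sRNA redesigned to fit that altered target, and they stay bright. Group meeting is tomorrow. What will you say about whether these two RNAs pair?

Say that the test is inconclusive. You assumed those sRNA bases have one partner on the message, and they may have two. An untouched second site could keep your reporter responsive to the original sRNA. It would also mismatch the redesigned one, spoiling the rescue even if your prediction was right.

So tonight, take a dozen or so sRNA bases around your mutation and look for complements throughout the leader and first codons. Hide the best hit, rerun the prediction, and read the sequence yourself. Allow wobbles, and keep weak matches far from where the ribosome binds.

Found another? Then you need four reporters: unchanged, first site compensated, second site compensated, and both. Leave initiation signals and folding intact. Give each one empty vector, original sRNA and redesigned sRNA, and divide its own empty-vector fluorescence by each of the other readings. If only the double swaps its preference, both sites contribute.

Evidence for this joint requirement is thin, and in some targets either site suffices. That is why you build the singles too.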